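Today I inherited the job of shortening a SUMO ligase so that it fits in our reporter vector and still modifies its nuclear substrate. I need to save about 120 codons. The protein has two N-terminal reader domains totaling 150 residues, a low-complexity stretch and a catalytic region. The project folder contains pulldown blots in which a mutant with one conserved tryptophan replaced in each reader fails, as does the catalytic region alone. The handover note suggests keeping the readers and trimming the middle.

My design depends on whether those readers really have to stay, and neither blot settles that. The tryptophan mutant still carries two possibly misfolded domains, which could hamper the rest of the ligase. The catalytic fragment is missing the middle as well as the readers. If the middle is what holds the substrate, the suggested trim would throw away the useful part.

So my first construct will drop both readers, ending the deletion at the edge of the second predicted fold, and preserve the entire low-complexity stretch. That would save enough space by itself. I will test substrate binding by co-immunoprecipitation, then pull down tagged SUMO and blot for the substrate. Full-length ligase gives me the benchmark, while inactive ligase and empty vector give me the cellular background.

If the short version performs well at matched expression, I will believe it over the tryptophan mutant and confirm it at the reporter's expression level, since overexpression could hide a modest contribution. If it fails, I will shift the boundary and check folding before deciding that the readers must be kept.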